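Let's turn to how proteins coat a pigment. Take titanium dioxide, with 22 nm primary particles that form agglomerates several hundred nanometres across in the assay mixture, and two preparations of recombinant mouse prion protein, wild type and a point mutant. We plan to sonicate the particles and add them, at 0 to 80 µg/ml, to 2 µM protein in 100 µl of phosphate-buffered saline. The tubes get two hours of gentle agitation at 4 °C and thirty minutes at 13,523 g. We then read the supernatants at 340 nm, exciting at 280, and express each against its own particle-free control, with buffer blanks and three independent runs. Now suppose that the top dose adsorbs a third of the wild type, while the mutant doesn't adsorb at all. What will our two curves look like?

Let's start with what stays in the supernatant. Titanium dioxide absorbs and scatters strongly at 280 nm, so leftover particles could dim the fluorescence, and we would mistake that for binding. To matter, an appreciable share of the dose would have to survive the spin. But these particles are about four times as dense as water, and 100 µl gives them only about half a centimetre to fall. By a rough Stokes estimate, the agglomerates pellet within a minute or so, and even a bare 22 nm particle travels about a centimetre in thirty minutes. If we leave the pellet undisturbed, optical interference should be negligible.

Could we run out of surface? We have roughly 46 µg/ml of protein, so a third is 15 µg/ml. On 80 µg/ml of particles, that is roughly 3 mg per square metre, or about a monolayer. Surface area is therefore plausibly limiting, and each extra dose should remove more protein.

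So we draw both curves starting at 100%, since normalising each to its own control cancels any difference in brightness. The wild type falls steadily, probably close to linearly, to about 67% at 80 µg/ml. The mutant stays flat near 100%, and the gap reflects real adsorption.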